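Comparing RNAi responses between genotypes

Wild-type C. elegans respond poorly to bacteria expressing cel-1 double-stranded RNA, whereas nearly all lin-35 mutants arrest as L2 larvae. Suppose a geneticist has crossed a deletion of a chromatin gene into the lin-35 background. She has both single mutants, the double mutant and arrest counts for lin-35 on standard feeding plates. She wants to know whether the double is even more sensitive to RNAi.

Nearly complete arrest leaves no room for an increase, so weaken the food, but only slightly. Mix density-matched RNAi and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi by volume. Knockdown may barely exceed the threshold for arrest, so replacing just a third of the culture can remove almost the whole phenotype. A twofold series could skip that transition in its first step. Compare all three genotypes on the strongest mixture that leaves about 5–20% of lin-35 animals arrested. This low baseline suffices because only an increase matters. Evidence for the window is limited, so pilot it first.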